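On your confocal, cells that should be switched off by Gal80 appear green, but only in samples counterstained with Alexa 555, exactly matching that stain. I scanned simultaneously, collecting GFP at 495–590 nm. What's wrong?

You're almost certainly seeing Alexa 555 bleeding into the GFP channel, so your Gal80 is probably working. Alexa 555 emission peaks at about 565 to 570 nm, well inside your 495 to 590 nm window. With both lasers on together, the GFP detector collects that light and displays it as green, which is why it matches the counterstain exactly.

Narrow the GFP window to about 500 to 535 nm and scan sequentially. Use only the 488 nm laser for GFP, then only the 561 nm laser (or the nearest line) for Alexa 555, collecting at about 570 to 620 nm. Make both changes, because 488 nm light also excites Alexa 555 weakly. Switching between lines works well provided the detection windows stay fixed.

For a quick check, put the same slide back on and turn off the laser exciting Alexa 555 while watching the green channel. The suspect cells should dim sharply, while real GFP stays unchanged. Then try the new settings on an Alexa 555 sample with no GFP, which should be blank in green, and a no-Gal80 sample, which should be bright. Keep laser power and gain the same throughout.

If the matching green signal survives, the counterstain may be extremely bright, in which case dilute it further. If you also stain for GFP, your green secondary could be recognising the counterstain's primary. Test that by omitting the anti-GFP primary, and fix it with highly cross-adsorbed secondaries, particularly if you combine mouse and rat antibodies. For faint GFP beside a strong counterstain, moving to Alexa 647 gives much better spectral separation.

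Your existing slides should only need reimaging, but don't score Gal80 suppression from the old images, as bleed-through could hide weak residual GFP. Save the corrected configuration under a new name, since reusing settings from an old file will restore the wide window.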